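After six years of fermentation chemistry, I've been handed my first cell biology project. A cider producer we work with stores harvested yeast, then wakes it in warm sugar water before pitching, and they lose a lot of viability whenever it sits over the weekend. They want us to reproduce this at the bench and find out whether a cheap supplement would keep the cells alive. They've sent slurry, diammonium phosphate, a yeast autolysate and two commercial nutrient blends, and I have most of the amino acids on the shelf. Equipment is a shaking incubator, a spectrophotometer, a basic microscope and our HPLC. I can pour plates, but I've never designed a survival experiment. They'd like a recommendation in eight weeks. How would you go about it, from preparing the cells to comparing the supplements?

Reproduce the loss first. Sugar without other nutrients can kill stationary yeast, and 2% glucose can hide protection visible at lower, equally lethal doses.

1. Get their temperatures, timings, sugar concentration and cell density.
2. Wash and resuspend slurry at that density. Compare sugar water, plain water and refrigerated slurry, including an unwashed sample.
3. At 0, 24, 48 and 72 hours, plate tenfold dilutions on YPD and count colonies, since optical density includes dead cells.
4. Titrate glucose from 0 to 20 g/L. Find the lowest dose giving maximal killing with countable survivors, perhaps 1.8 g/L, though cider strains may differ.
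5. In weeks three to six, compare supplements, including glutamate, at 150 and 300 mg/L assimilable nitrogen across three slurry batches, at both that dose and theirs. Protection only in low sugar argues for cutting sugar too. Track pH, sugar, ethanol and methylene blue counts, because growth can masquerade as survival.
6. Confirm the winner in a juice fermentation, alongside simply keeping the yeast cold and adding sugar on pitching day.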